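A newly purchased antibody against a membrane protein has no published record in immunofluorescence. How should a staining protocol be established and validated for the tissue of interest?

Start with a small fixation and dilution comparison on known positive tissue and a true negative, ideally a knockout.

- Check the epitope's location. Intracellular epitopes need permeabilisation, such as 0.1% saponin, Tween-20 or Triton, while extracellular ones may not.
- Compare light 4% PFA fixation, with and without heat retrieval, against fresh frozen sections fixed in cold acetone.
- Block in 5% normal serum and test 0.5, 2 and 10 µg/ml overnight at 4°C, including a secondary-only control.
- Choose the condition that best separates positive from negative at identical imaging settings, then confirm the expected cell types and membrane localisation.

Without a knockout, seek agreement with an independent antibody or in situ hybridisation. If everything is blank, cells expressing tagged protein will show whether the antibody tolerates fixation at all. Even when other cells stain well, fixation may mask the epitope in your cells of interest. If they stay blank and the epitope is extracellular and accessible, try applying primary before fixing.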